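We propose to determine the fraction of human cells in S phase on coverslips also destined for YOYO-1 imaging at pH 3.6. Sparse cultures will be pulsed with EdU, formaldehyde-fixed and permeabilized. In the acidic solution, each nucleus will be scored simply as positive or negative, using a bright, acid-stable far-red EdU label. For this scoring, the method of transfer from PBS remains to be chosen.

Loss of signal at low pH would be the obvious objection, but your label tolerates acid. The transfer itself caught my eye, since fixation doesn't always hold a specimen's dimensions in a new solution. Abrupt acidification shrinks such nuclei by roughly 40% in volume, by an unknown mechanism, which spoils measurements of distance or density.

Your score involves neither. EdU is built into the DNA before fixation, so a labeled nucleus stays labeled however much it contracts, and an unlabeled one stays blank.

For this aim, just replace the PBS with the acidic solution, but do it on spare coverslips, since any used for YOYO-1 localization need their pH lowered over hours. Count positive nuclei and divide by the total, without any waiting period or volume correction.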